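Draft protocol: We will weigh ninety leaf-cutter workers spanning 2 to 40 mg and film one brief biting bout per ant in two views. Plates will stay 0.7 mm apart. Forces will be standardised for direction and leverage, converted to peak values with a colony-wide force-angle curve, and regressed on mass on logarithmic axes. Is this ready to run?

Comments: Fatigue is unlikely to matter with one brief bout each. However, one relationship is imposed on all the animals, and errors in a frozen assumption surface in the estimates made afterwards. Fixing an evolutionary tree's root in the wrong place similarly distorts the durations of its branches.

Here the frozen quantity is optimal gape, and the exponent bears the cost. Evidence from one species suggests that smaller workers peak at wider angles, and may be nearer their optimum than large ones. A common curve could then lower an exponent that should rise. Amend the protocol as follows.

1. Vary spacing within every size class.
2. Measure one specimen's anatomy per class, and test at least eight ants within about 25% of its mass.
3. Fit each class's optimum, sharing one only if the data support it.
4. Divide forces by their size-specific fraction of peak before fitting the exponent.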